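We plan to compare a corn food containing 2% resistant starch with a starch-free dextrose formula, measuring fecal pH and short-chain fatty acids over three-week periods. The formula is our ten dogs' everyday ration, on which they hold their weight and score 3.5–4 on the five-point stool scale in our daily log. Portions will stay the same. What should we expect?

Your baseline contains a replacement ingredient, and a replacement that makes animals ill can flatter whatever is compared with it. Dextrose at around 45% can cause diarrhea, probably osmotic, with high pH and low fatty acids that make starch look beneficial. Labs differ on this, so the thing to check is your own dogs' stools.

Your log already answers that: these dogs pass normal stools on this formula at this portion. You therefore have a usable control. Extra fermentation should lower pH and raise fatty acids, although at 2% resistant starch the change may be too small to detect. Run the comparison as planned, and analyze the within-dog differences in the ordinary way.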